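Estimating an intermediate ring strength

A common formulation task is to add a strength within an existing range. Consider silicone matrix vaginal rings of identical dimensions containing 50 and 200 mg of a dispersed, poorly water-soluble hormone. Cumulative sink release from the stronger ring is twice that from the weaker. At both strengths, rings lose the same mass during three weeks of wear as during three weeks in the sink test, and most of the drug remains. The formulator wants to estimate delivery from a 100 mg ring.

Begin by comparing release during wear with sink release, particularly at the highest loading. Here they agree, which shows that the matrix controls delivery across the range and that conventional scaling is appropriate.

The comparison matters because a poorly soluble drug can sometimes saturate the 0.5–0.75 mL of fluid in the vagina. Worn rings then release far less than sink tests suggest, and stronger rings all deliver about the same mass. Such products need a separate slowing factor for each loading. In this example, even the 200 mg ring keeps pace with its sink test, so a 100 mg ring will meet no such limit.

Apply the square-root rule, Q(new) = Q(reference) × √(new loading/reference loading), with Q as the mass released over the same period. The 100 mg ring should deliver about 1.41 times as much as the 50 mg ring, or about 0.71 times as much as the 200 mg ring. The rule holds while polymer and dimensions are unchanged and ample solid drug remains. Verify the new batch with the usual sink test.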